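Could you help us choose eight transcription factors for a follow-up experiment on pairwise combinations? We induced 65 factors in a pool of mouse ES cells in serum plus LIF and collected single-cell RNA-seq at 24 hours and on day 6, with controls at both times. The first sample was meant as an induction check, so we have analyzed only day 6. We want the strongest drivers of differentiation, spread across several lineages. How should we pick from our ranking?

Rebuild the ranking from your 24-hour sample before choosing anything. Strong drivers change expression within a day, then become scarce because their cells divide slowly and die, so day 6 favors milder factors. Excluding the screened genes, compute about 50 principal components and each cell's distance from the control centroid. Compare each factor's distances with the controls' by Mann–Whitney test at adjusted P < 0.01. Pick the largest shifts that lower pluripotency genes and start different lineage programs. Keep candidates that later disappear, retest them individually, and use day 6 only to add slower factors.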